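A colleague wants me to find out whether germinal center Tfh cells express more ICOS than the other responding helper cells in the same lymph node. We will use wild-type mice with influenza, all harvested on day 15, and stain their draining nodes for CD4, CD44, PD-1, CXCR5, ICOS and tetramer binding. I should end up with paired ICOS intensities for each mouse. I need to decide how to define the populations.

Could the usual gate mislabel anything here? The trouble comes near the end of the first week, when PD-1^hi CXCR5^hi cells have modest Bcl6 and no germinal centers to occupy. Labs don't all agree on that, so with early samples I'd measure Bcl6 levels and verify the centers myself. Ours all come from day 15, though, when the response is established and this gate picks out the top Bcl6 expressers. I'll define germinal center Tfh cells by PD-1 and CXCR5 and compare their ICOS with that of the remaining tetramer-positive cells.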